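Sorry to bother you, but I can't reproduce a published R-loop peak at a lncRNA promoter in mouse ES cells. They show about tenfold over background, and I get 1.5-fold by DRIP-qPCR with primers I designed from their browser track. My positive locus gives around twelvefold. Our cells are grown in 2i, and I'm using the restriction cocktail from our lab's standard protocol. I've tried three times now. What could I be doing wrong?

Probably nothing is wrong with your technique, given that twelvefold positive. My first suspect is the restriction digest, followed closely by 2i.

- DRIP recovers whole fragments, so your primers report on whichever fragment contains them. A cut between amplicon and hybrid, or several within the peak, can lose the signal. Map your cocktail's sites, then move the primers or change enzymes.
- If they used serum/LIF, the difference may be real, because 2i changes transcription at many lncRNAs. Compare nascent transcript by RT-qPCR in both media, allowing several passages to adapt.
- Your primers may be misplaced or nonspecific. Confirm the genome build, a single product and 90 to 110% efficiency on digested input.
- Their tenfold may not be comparable. Sequencing enrichment does not translate directly to qPCR, and RNase H-based mapping often finds promoter peaks that DRIP barely sees.

Do the restriction map and build check today, since neither needs an experiment. Then run one DRIP comparing both media, using their fragmentation method, two or three amplicons and RNase H controls. Compare percent input, because a small shift in your negative locus can distort fold enrichment.

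If the lncRNA is expressed and the peak is still missing, check that it appears in each of their replicates and disappears with RNase H, then ask the authors for their primers and cell line.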